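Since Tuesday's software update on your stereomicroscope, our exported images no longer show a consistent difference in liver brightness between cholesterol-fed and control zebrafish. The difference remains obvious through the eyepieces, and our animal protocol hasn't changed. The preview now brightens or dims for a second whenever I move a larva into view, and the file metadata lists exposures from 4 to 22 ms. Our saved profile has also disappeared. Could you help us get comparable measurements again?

The update has almost certainly reset the camera to automatic exposure when your profile was lost. The camera now compensates for each larva, which explains the shifting preview and the 4 to 22 ms range, and evens out the difference you still see through the eyepieces.

In the camera settings, switch exposure and gain to manual, with gain at its minimum. Fix the white balance, set gamma to 1, and turn off automatic contrast, HDR and any rescaling on export. Let the lamp warm up, then put a control larva in view at your usual zoom. Adjust exposure until the empty background reads about 80% of maximum without saturating. If you have an image from before Tuesday, its metadata may give you the original exposure and gain to start from. Keep the lamp, mirror, aperture and zoom fixed, and export TIFFs at full bit depth.

To check the fix, photograph one control and one cholesterol-fed larva. The preview should stay steady, the exposures should match, and the liver difference should be back. If exposure is constant but the background still varies, look again for automatic gain. If only the exports look wrong, scaling is being applied on saving, so measure the native files. Save a new profile, keep a copy elsewhere, and confirm it survives a restart. An empty-field image each session will reveal any drift.

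Images taken since Tuesday may be recoverable if they are linear and unsaturated. Subtract the camera's black level, then divide liver intensity by nearby empty background in the same image, which cancels the exposure difference. Treat older images the same way for comparison. Files with clipped backgrounds or automatic contrast are best retaken.

If the manual settings won't hold, send us the software version, camera model and one original file from before and after the update, so we can look into restoring the profile or rolling back. Avoid reinstalling first, as the old profile may still be on disk.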